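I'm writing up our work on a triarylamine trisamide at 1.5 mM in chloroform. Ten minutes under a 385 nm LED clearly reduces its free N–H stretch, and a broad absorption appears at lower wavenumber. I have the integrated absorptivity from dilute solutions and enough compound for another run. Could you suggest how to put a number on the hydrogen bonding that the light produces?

You can put a ceiling on it, but these spectra do not yet establish any increase. Your conditions generate radical cations, which seem to associate with neutral molecules. Just a few percent can raise apparent bonding by tens of points, so deducting the radical fraction is no remedy.

Split a fresh solution and keep half dark at the same temperature. Scan the other half immediately before and repeatedly during exposure. For each scan, compute α = 1 − A/(cℓε), where A is the free N–H area, c the total concentration, ℓ the path length and ε your absorptivity.

Locate that broad band. Oxidised and mixed-valence species absorb around 3200 and 1566 cm⁻¹, whereas ordinary stacks absorb around 3290 and 1655 cm⁻¹. Support for these assignments is narrow, so see whether 1566 cm⁻¹ and the N–H loss follow the 820 nm absorption and TEMPO-calibrated EPR.

Then write, "Bonding was about X% initially and at most Y% after exposure, with R% radicals." Say that light drives assembly only if both stack bands outgrow the dark half and prompt small-angle scattering supports it.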